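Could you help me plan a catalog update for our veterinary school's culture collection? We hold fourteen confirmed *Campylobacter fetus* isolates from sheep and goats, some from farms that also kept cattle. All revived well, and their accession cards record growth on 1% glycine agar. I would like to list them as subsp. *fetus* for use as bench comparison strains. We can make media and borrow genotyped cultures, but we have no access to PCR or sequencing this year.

Your hosts make subsp. *fetus* plausible, but the cards do not establish it. Some subsp. *venerealis*, including biovar intermedius, keep growing up to 1.1% glycine. A wrong label on a comparison strain would carry into later identifications, so make growth beyond 1.1% your condition for using the name.

1. Enter all fourteen for now as "*C. fetus*, subspecies undetermined; *venerealis* not excluded."
2. Make agar with 0, 10, 11, 12, 13 and 15 g of glycine per liter of finished medium, blood included. This gives 0, 1.0, 1.1, 1.2, 1.3 and 1.5%. Measure carefully, since the decision turns on one gram per liter.
3. Borrow genotyped *fetus*, classical *venerealis* and intermedius cultures. Support for the threshold comes from a single laboratory, and these particular steps are unvalidated, so you need to check them on your agar.
4. Adjust isolates and controls to McFarland 1, inoculate two plates per level, and incubate microaerobically at 36–37°C for roughly three days.
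5. Read the controls first. Proceed only if all three grow on glycine-free agar and just the *fetus* strain grows beyond 1.1%. Then write down the strongest concentration on which each isolate clearly grows.
6. Check H2S formation in cysteine medium and selenite reduction. Skip growth at 42.5°C, which varies too much.
7. Label isolates positive in both reactions as presumptive *fetus* if they grow beyond 1.1%, and as presumptive intermedius if they do not. Those negative in both, with no growth beyond 1.1%, are presumptive classical *venerealis*. Retest or refer doubtful growth and any other profile.
8. Send suspected *venerealis* of either kind to a reference laboratory for ISCfe1 and *tcyB* testing, with genome phylogeny if the findings conflict.

Put the tested concentrations in each catalog entry, and keep the word "presumptive" until genetic typing becomes possible.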